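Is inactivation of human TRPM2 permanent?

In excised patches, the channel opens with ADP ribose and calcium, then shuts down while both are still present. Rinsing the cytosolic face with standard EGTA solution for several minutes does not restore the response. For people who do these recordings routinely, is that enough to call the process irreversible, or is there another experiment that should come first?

A ligand that drives a channel into a state must bind more tightly to that state. The micromolar Ca²⁺ needed for activation therefore says little about how low you must go to undo inactivation. Recovery runs at approximately k₀/(1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. For human TRPM2, the roughly 1 nM remaining in EGTA seems to be far too high.

Before saying irreversible, follow your EGTA rinse with an equally long one in 10 mM CDTA at pH 7.1, which gives low picomolar Ca²⁺. It must lack Mg²⁺, a competitor for the chelator, and ADP ribose, which holds channels inactivated. Test with sparse 1–2 s agonist applications, since each uses up recovered channels. Partial return after CDTA alone points to Ca²⁺ trapping. Zebrafish TRPM2, which recovers in EGTA, makes a useful positive control.

Support for this is qualitative, and CDTA could also strip structural metals. Nor does it demonstrate recovery inside cells, where Ca²⁺ is much higher.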